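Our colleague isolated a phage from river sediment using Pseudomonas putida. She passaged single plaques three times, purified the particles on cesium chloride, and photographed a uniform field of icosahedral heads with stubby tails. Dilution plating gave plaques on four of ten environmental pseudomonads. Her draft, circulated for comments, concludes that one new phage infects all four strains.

The plating shows productive infection, but it leaves open what is multiplying on each strain. Genomically different phages with matching shapes can survive this whole purification together and even turn up in the same plaque. That failure is possible, though its frequency is unknown, and exaggerated host range is an inferred consequence. The draft should presently say, "The stock showed one morphotype, formed plaques on four strains, and may contain more than one phage."

A fourth passage would not settle the matter. She should deeply sequence nuclease-protected DNA from the assayed preparation and assemble all clean reads de novo, examining every viral contig and any leftover reads. If a single genome explains essentially all viral reads, her conclusion stands within the detection limit.

Separate circular genomes, each encoding terminase, portal and capsid proteins, would call for genome-specific PCR on several new plaque lysates and the uninfected host. Lysates with one marker should be propagated and resequenced. Inseparable markers should be reported as co-occurring phages, with quantitative PCR showing which increases on each strain.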